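A permanent mark becomes rarer whenever its carriers multiply more slowly than their neighbours. When cultured cells receive a gene editor through the reagent polyethylenimine, the edited share can shrink after three days, probably because the edited cells also took up the most toxic reagent.

Likewise, when bacteria carry an enzyme that mutates DNA wherever a regulator binds, longer labelling can give less signal, probably because some mutations slow growth. In both cases, a late count seems to measure competition as well as marking.

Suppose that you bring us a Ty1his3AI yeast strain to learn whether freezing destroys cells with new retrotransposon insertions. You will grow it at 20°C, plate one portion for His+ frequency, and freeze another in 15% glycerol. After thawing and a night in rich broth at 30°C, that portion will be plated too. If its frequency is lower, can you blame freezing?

You cannot, because only one portion goes through extra divisions, which let any slower subgroup fall behind. His+ cells correspond to the edited cells above, and the night in broth to the prolonged culture. Although 30°C suppresses new Ty1 events, the existing His+ frequency falls with doublings, probably because Ty1 activity is costly. Harmless freezing could therefore look selective.

We advise growing cultures from 5,000 cells/mL to a common mid-exponential density, about 10⁷ cells/mL, since early stationary harvests can give roughly sixfold lower apparent rates. Plate one portion immediately and the other straight after thawing, each on histidine-free and rich media, with no recovery culture.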